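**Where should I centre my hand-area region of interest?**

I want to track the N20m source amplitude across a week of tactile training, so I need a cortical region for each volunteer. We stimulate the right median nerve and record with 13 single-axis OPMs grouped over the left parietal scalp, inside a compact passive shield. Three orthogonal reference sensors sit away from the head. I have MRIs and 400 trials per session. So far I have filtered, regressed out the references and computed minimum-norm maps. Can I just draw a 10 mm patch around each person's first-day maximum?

**Best answer:** Check those maxima first. In a shield like yours, enough interference can survive reference regression to displace them, and you would then track the wrong cortex all week. Much of it is nearly uniform across the array, so provisionally add first-order homogeneous field correction (HFC).

Your sensor amplitudes may halve, because brain fields also look partly uniform over a small patch. Don't reject HFC for that reason. The noise can shrink far more, so judge it by signal-to-noise ratio (SNR).

1. Notch out mains, filter at 3–150 Hz and drop bad channels, whose noise HFC would spread.
2. Regress out the three references.
3. Stack the n remaining sensors' unit orientations into an n × 3 matrix N. Multiply the data by M = I − N pinv(N). Stay at first order, since second order costs eight dimensions rather than three.
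4. Replace the lead field L with ML, so your source amplitudes account for the attenuation.
5. Epoch, estimate covariances, and whiten or invert at rank n − 3.
6. Repeat without HFC, using identical channels, trials and inverse method.

For both versions, calculate SNR = |peak mean − baseline mean| / baseline standard deviation at sensors and sources. Use a 3 ms window around the N20m and a baseline from −200 to −100 ms. Keep HFC if SNR improves across volunteers and the maxima lie near the central sulcus. Ideally, make that choice on trials separate from those you report.

The evidence is limited to one system using minimum norm, and beamformers may gain nothing. HFC can also hurt if interference is weak or nearly parallel sensors see just one field lobe. For the hand area's lead field l, check that ‖Ml‖/‖l‖ exceeds the fraction of baseline noise retained.

Finally, map each location's lead-field norm and distrust maxima where it is low, especially at the array's edge. Then draw your patches.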